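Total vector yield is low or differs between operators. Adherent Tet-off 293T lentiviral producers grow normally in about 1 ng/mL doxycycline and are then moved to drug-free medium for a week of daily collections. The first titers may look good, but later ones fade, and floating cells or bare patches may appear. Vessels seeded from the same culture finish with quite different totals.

Check whether anyone rinses the cells at induction, and remove that step. Even a careful wash may loosen the layer and shorten production, while medium changes alone clear enough of this low dose.

Drain gently, then refill promptly and slowly with warm medium lacking doxycycline. Discard the first day's supernatant, refeed, and begin daily harvests on day two. Evaluate the fix by totaling titer × volume over the whole run, since early titers can favor washing. The evidence is narrow, so confirm the improvement in replicate vessels of your own line.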